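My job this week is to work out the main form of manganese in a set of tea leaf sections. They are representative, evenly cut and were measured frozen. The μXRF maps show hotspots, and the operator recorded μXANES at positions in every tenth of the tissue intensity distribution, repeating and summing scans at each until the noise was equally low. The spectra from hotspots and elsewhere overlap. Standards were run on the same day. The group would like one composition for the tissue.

Before pooling anything, I should ask what the agreement covers. It would be weak evidence if the positions outside hotspots had been picked because they readily gave good spectra. Such positions can be moderately enriched, leaving a large dilute pool unseen, and I would then want bulk XANES to set against the hotspots.

That selection did not happen here. The operator sampled every tenth of the distribution, including the faintest, and kept counting until the weak positions were as good as the strong ones. The concentrations holding the manganese are covered. I can read the overlap as similar speciation across the tissue and do the normal analysis.

First, I will align the samples and standards to a common energy calibration.

Second, I will compare early and late scans at each position, as I always do for manganese, since the beam can change its oxidation state. Any altered scans will come out of the sums.

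Third, I will remove the pre-edge background and normalize all spectra with the same settings, then plot their differences to document the overlap.

Fourth, I will fit each spectrum with the same small set of standards over the same energy range. I will require nonnegative fractions, check that they sum to about one, and examine the residuals. Where two standards are indistinguishable, I will report them as one ligand class.

Fifth, I will calculate the tissue composition by multiplying each intensity band's fitted fractions by its share of the background-subtracted manganese counts and adding the products. With spectra this similar, the result should be close to a plain average.

Finally, I will give the group that composition with its uncertainty and a sentence describing the range sampled. I can say that speciation shows no detectable change with loading, and the data already in hand are enough to support it.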